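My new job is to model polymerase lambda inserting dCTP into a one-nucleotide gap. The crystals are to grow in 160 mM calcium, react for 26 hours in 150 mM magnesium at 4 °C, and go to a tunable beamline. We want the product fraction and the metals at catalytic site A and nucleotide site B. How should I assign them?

These sites will see two possible occupants in succession. In any such sequence the first may linger in some places, and reaction progress can't tell me where, because it sums over hours while occupancy belongs to one instant. If I took an extended primer as evidence of magnesium throughout, I would undercount calcium and attribute its geometry to the wrong metal.

Lambda can retain about 70-80% calcium at A under these conditions, alongside substantial product and a fully exchanged B. Why it does so is unknown.

My first model of A will therefore be 0.7 calcium and 0.3 magnesium, summing to no more than one, with B-factors resembling the ligands'. I'll refine B and the product separately, then restart from a reversed ratio to test convergence. I'll also request a longer wavelength to look for calcium's anomalous peak, and report the occupancies as approximate.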